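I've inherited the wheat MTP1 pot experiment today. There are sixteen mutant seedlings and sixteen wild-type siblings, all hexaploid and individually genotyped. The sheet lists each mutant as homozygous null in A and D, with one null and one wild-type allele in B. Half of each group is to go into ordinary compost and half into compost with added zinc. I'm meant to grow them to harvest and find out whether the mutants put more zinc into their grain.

My first question is whether I'll have grain to measure. Wheat with no working MTP1 lets so much zinc past its nodes that even ordinary compost can sterilise anthers and carpels. For those plants I'd have to wash the roots and switch to sand and perlite with 0.005 µM zinc feed.

But every mutant on my sheet has a wild-type B allele, and one is enough to stay fertile in compost. The design can go ahead as written.

I'll assign eight plants per genotype to each treatment at random, randomise bench positions and water them alike. At maturity I'll record yield, then dry, mill and digest each plant's grain for zinc analysis, including blanks and a reference flour. I'll fit genotype, treatment and their interaction, using the plant as the replicate.

I expect any enrichment to appear mainly with added zinc, though that expectation rests on a single cultivar and my own controls will have to settle it. The harvested seed will segregate at B, so I'll mark the packets for genotyping before anyone sows them.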